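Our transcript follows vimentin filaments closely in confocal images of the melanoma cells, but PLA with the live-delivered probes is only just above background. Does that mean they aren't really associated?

No, a weak PLA doesn't rule out association. Confocal overlap means within roughly 250 nm, while PLA needs two accessible epitopes within about 40 nm, so a transcript tethered through a large complex could pass one test and fail the other. Still, vimentin is dense enough that overlap can also arise by chance.

I'd consider these explanations, in this order:

- The vimentin epitope or probe tag may be poorly accessible after fixation. Formaldehyde can lower RNA/vimentin PLA signal even when the filaments stain well, possibly through crosslinking. Your probes hybridize before fixation, so you can fix to suit the protein: methanol at −20°C for 10 minutes, then cold acetone for 2 minutes. The gain may vary with antibody and cell type, so compare PLA counts with those after 1 to 2% formaldehyde for 10 minutes followed by Triton. Check that RNA signal is retained, and try an antibody against another part of vimentin.
- There may be too few tags to detect. PLA captures only a fraction of eligible pairs, so a scarce transcript gives few dots. Use several probes along it, titrate the anti-tag antibody, and score dots per RNA granule.
- The live-delivered probes may not be reaching the transcript. If your confocal images came from FISH, check that the two labels coincide, and optimize delivery if the probes sit in vesicles.
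- The RNA may be near vimentin but attached to something else, such as the microtubules that vimentin often follows. Co-stain tubulin and examine places where the networks separate.

The quickest way to sort these out is to run a poly(A) probe with the same tag beside your transcript and a scrambled probe, under both fixations. Include a PLA with two vimentin antibodies from different species to check the kit. If methanol lifts your transcript well above the scrambled probe, keep that fixation. If only the kit control works, suspect tag detection or access. If poly(A) also works but your transcript stays weak, the issue is its labeling, abundance or distance from the filaments.

Meanwhile, compare RNA-to-filament distances in your existing images with randomized cytoplasmic positions, using the thin cell periphery. If PLA stays low, use smFISH with STED or STORM, or collapse the vimentin network and see whether the RNA follows it.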